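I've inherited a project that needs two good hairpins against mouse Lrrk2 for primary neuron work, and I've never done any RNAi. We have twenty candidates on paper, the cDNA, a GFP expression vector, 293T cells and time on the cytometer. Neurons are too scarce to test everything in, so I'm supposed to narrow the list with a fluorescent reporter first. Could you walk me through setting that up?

Put the target sequences after the GFP stop codon and before the polyadenylation signal, so that a good hairpin destroys the message and dims the cells. The Lrrk2 coding sequence is about 7.6 kb, and long inserts can make good hairpins look mediocre, especially at sites far from GFP. Amplify pieces of about 400 to 650 bp covering your sites, overlapping to share a target where possible, and clone each separately in the sense orientation. If the sites are scattered or missing from your cDNA, order synthetic fragments no longer than that, joining the targets with a few dozen native bases on either side of each.

Clone the hairpins into the vector you will use in neurons, usually a U6 lentiviral plasmid, making sure it carries no GFP. Sequence everything.

Transfect 293T cells at about 70% confluence in 24-well plates, using 50 ng of the matching reporter, 400 ng of hairpin and 50 ng of an mCherry plasmid per well. Include non-targeting and anti-GFP hairpins, plus untransfected and single-colour wells for cytometer setup.

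At 48 to 72 hours, gate on live, single, mCherry-positive cells and express median GFP relative to the non-targeting control on the same reporter. Run duplicates on two days, expecting about 90% knockdown with anti-GFP. If distant sites look weaker or overlapping fragments disagree, retest those sites closer to GFP. If many candidates tie, use fivefold less hairpin, topping up with empty vector.

Take the best four or five into neurons by lentivirus, and check Lrrk2 by qPCR and western after seven to ten days. Keep two with non-overlapping targets that leave the neurons healthy.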